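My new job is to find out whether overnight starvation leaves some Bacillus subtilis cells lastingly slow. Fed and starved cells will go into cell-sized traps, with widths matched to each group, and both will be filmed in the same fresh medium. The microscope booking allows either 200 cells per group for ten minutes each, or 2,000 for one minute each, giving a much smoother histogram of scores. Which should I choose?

Starved cells are smaller and might rattle around more, but the matched trap widths deal with that.

What bothers me is using a brief observation to establish something lasting. A population can look quieter because some members have stopped for good, or because all of them rest more often. Short averages can look alike in the two cases, however many individuals I collect.

Motile bacteria in tight traps do alternate between vigorous motion and extended slow spells. A one-minute score would put some capable swimmers in the low peak, and I can't assume that this excess cancels between groups. If starvation merely lengthened the spells, I could wrongly report that it creates a class of slow cells.

I'll take the ten-minute recordings, because I need to separate cells that stay slow from time spent slow. For every cell, I'll slide a 5-second window along the intensity trace and divide its standard deviation by an empty trap's. Provided that the pooled values have two modes, I'll set the threshold at the crossing of the weighted Gaussians, then calculate the share of each cell's windows below it. A share above 0.9 will be my trial definition of persistently slow. I'll compare that fraction between groups, and compare mean time spent slow separately, resampling cultures and cells for uncertainty. Even ten minutes may be too short, so I'll truncate the traces and see whether the fraction has levelled off. If it hasn't, I'll call it an upper bound and book longer sessions.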